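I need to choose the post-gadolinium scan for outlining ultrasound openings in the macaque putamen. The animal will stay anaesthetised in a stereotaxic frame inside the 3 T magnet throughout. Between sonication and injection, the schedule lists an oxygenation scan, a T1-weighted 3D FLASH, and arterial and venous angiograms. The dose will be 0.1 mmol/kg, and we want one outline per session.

I'll be looking for leakage while tracer still circulates, and bright blood can masquerade as leaky tissue when nothing else identifies it. If I had just one image, vessels could swell a FLASH outline. I'd then choose T1-SPACE turbo spin echo (TR 700 ms, TE about 6.4 ms) to darken them, testing it here because other labs' findings are mixed.

But I will have a baseline FLASH and vessel maps in the same head position. Subtraction removes native tissue contrast, and the maps tell me which enhancement is vascular. Those are the conditions under which ordinary gradient echo works. I'll repeat the FLASH after injection with identical settings, subtract the baseline, mask the mapped vessels, and outline the enhancing tissue along the beam.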